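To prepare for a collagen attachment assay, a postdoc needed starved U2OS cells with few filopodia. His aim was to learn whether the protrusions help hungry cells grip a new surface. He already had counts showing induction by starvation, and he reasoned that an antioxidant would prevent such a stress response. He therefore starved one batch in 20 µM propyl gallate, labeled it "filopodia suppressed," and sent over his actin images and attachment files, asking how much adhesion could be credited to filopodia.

A quick calculation could get the relationship backward, because the "suppressed" cells probably have the most filopodia. Propyl gallate at this concentration amplifies the starvation response, apparently by acting as a superoxide dismutase mimic and generating more extracellular H₂O₂, the actual cue. The evidence is narrow and the mechanism unproven, so he should first count filopodia in his own images.

He should then rebuild the comparison around 60 µg/mL catalase, present throughout a two-hour starvation. Mean counts from each independent experiment give the share of induction blocked: (starved − starved with catalase) / (starved − fed). Fed cells exposed to 0.2 mM H₂O₂ for two hours provide the converse test and should gain filopodia. To explain his original batch, he should try propyl gallate on fed cells and on starved cells with and without catalase, holding ethanol constant. Catalase should wipe out the excess.

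Once counts confirm suppression, catalase-treated cells can serve as his low-filopodia group. Even then, peroxide may affect attachment by other routes, so crediting adhesion to filopodia requires a separate way of disrupting them.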